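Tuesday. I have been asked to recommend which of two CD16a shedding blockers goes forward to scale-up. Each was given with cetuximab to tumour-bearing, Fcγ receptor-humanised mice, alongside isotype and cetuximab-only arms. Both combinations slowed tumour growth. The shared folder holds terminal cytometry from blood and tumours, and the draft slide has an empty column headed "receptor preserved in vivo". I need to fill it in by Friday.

I will recommend the candidate that best prevents the cetuximab-induced loss of CD16a on blood NK cells. Scoring the tumours is tempting, since the killing happens there, but their NK cells and macrophages can carry less CD16a even when the combination works. Altered synthesis or internalisation probably contributes, although that is unproven. I could end up rejecting the better molecule.

First I need confirmation that neither candidate competes with our CD16 staining clone. Then I will gate live, non-myeloid CD45⁺CD3⁻NK1.1⁺ singlets without using CD16, set the threshold by fluorescence-minus-one, and calculate 100 × CD16a⁺ NK cells / all NK cells for each animal.

Cetuximab alone must come out below isotype, or I have no rescue to score. If it does, my column gets each combination's gain over cetuximab alone, with a confidence interval.

This pattern is known for only one blocker, so I should not force a winner. If blood is ambiguous, I will request PMA stimulation of NK cells and look for preserved surface CD16a together with reduced soluble CD16a.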